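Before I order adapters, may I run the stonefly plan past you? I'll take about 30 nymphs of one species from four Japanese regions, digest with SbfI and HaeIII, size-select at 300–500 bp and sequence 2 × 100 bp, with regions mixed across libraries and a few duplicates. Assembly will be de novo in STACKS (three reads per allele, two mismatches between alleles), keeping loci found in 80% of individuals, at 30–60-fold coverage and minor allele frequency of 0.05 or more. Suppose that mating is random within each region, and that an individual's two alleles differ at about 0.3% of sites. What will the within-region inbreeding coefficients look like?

With random mating I'd expect coefficients near zero, and at 30–60-fold coverage you'll rarely miss a heterozygote through read sampling.

What could undo that is losing one allele systematically, which makes heterozygotes look homozygous. Would STACKS split alleles into separate loci? At 0.3% divergence, a 100 bp read averages 0.3 differences, so only roughly 0.4% of allele pairs would exceed two mismatches, or somewhat more if diversity is patchy. Then there's restriction-site dropout. The two recognition sites total 12 bases, so the alleles will differ there about 3.5% of the time, and new internal HaeIII sites might add another percent or two. That pushes the coefficient up by a few hundredths, with your 80% filter removing the worst loci. It would take diversity several times higher to produce a large heterozygote deficit.

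So the simple expectation holds. Calculated separately for each region and averaged over loci, the coefficients should be near zero or slightly positive, roughly 0 to 0.05, with individual loci scattering widely. I'd order the adapters.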